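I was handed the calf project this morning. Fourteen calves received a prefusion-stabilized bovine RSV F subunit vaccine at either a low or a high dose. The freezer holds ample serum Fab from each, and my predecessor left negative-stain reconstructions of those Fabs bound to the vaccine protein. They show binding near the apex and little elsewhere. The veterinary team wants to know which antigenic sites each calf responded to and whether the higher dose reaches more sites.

I should map all fourteen calves on both the vaccine F and a related F they never received, then count sites from the combined results. The bare surfaces in the existing maps do not establish that antibodies are missing. Weaker responses to conserved sites can go unseen on the immunogen and turn up on a relative, perhaps because dominant strain-specific Fabs no longer bind.

I need a stable prefusion trimer that preserves the sites we care about and binds these sera in ELISA. Recombinant human RSV F is worth screening. About 85% similarity is a rough precedent from HIV Env, with no known optimum. The evidence is slim even there, so I cannot assume a gain for F.

Each calf gets two separate incubations. I will begin with 15 µg trimer plus 0.5–1 mg Fab overnight, isolate complexes by size exclusion, and collect comparable particle numbers under identical conditions for both doses. Remaking the vaccine-F complexes also gives me a repeat of the old maps, which will help me tell sampling noise from a real probe effect.

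My spreadsheet needs sites and trimer disassembly for each calf and probe. A site counts if either probe shows it, and that total is still a lower bound. I must keep the vaccine protein in the analysis, since strain-specific apex Fabs could vanish on the other one.

I will compare doses on each protein and on the totals. If a high-dose advantage disappears with the second protein, I may just be looking at differences in dominance or visibility.

Any serum already known to neutralize another strain also gets mapped on that strain's F, though linking a site to neutralization would need a functional test. Important blanks get a competition ELISA. If the second protein adds sites, I will consider another. The report will name the probes and describe remaining sites as not detected with them.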